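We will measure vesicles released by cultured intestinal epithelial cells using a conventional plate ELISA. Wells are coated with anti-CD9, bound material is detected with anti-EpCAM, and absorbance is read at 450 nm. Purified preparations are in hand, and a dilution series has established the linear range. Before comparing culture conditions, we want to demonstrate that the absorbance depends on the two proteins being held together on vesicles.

**Choice of control.** We will use extended sonication without detergent. Like a bead assay, this ELISA responds to any membrane piece carrying both proteins. Tween-20 at up to 15% can increase a two-marker signal, probably by making more such pieces, so its failure to clear the wells would not argue against vesicles. Brief sonication may also leave detectable fragments.

**Procedure.** Matched aliquots will be kept cool and sonicated for 0, 5, 10, 20 or 30 minutes. Equal inputs will be plated beside buffer blanks.

**Calculation.** From the absorbances, we will compute the residual fraction as (treated − blank)/(untreated − blank). We will adopt the earliest time at which it plateaus near zero, provisionally 20 minutes.

**Interpretation.** Separate single-protein assays will check that CD9 and EpCAM remain detectable, because damaged epitopes would also lower absorbance. Loss of the paired signal with both antigens preserved will support their physical association.

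**Limits.** The evidence for this control is narrow and concerns plasma vesicles on beads. Our time course must confirm it for these antibodies, cells and plates.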